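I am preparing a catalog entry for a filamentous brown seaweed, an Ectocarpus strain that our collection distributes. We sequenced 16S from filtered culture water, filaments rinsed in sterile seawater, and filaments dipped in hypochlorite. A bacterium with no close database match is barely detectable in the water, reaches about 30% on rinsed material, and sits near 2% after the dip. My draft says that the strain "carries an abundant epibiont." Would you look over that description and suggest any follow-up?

Please replace "epibiont," because the dip cannot establish that. Bacteria living within algal cells can show an equally steep decline. I suggest this wording:

"A closely associated bacterium represents about 30% of reads from rinsed filaments and 2% after hypochlorite. Its location is unresolved. The decrease could reflect surface attachment, an intracellular organism with an extracellular stage, or damage to internal DNA during washing."

Your comparison with the culture water supports the association. To go further, place the sequence phylogenetically, since an obligately intracellular ancestry would favor replication inside a host. Run 18S sequencing too, because small protists among the filaments might be that host.

The decisive follow-up is fluorescence in situ hybridization on undipped filaments, with a probe for this taxon and an antisense control. Examine orthogonal confocal sections through many cells from young and old cultures, adding transmission electron microscopy if you can.

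This caution rests on little evidence, and seaweeds may differ from microalgae. If the signal lies only on the outer walls, restore your original description.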